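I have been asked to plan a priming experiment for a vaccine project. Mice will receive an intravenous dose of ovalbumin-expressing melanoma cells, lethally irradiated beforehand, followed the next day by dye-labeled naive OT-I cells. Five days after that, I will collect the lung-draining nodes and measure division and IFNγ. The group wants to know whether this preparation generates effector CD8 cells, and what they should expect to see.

The main thing is to put the T cells in while the injected material is fresh, since that is what we are studying. The next-day transfer does that.

When would this timing mislead me? It would if I were using it to describe established lung melanoma. There, small nodules can drive division in clean nodes with little IFNγ, and a day 1 transfer can hide the defect. Labs get different results on that, so with live tumors I would check a day 7 transfer and a noninvasive line myself.

But these cells are lethally irradiated. They will not grow into nodules, so there is no established stage for my schedule to miss.

Transfers made a day after live tumor injection can yield IFNγ producers, so I can tell the group that division with IFNγ is plausible, though I cannot promise it for this preparation. If nothing divides, I will look at antigen supply, and if IFNγ is missing, I will validate the assay in peptide-immunized mice. I am keeping the day 1 transfer.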